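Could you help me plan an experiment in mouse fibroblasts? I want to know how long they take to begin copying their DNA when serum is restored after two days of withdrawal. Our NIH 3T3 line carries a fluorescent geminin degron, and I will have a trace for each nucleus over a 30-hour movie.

Most people would take the reporter's upturn as the start of replication, but it marks APC/C-Cdh1 inactivation. These roughly coincide in cycling cells, yet in MCF10A cells leaving starvation, detectable median EdU follows about an hour later, an estimate from limited evidence. Your fibroblasts need their own check.

Film restimulated and cycling cultures together, scoring upturns identically. Stop during S-phase entry with an EdU pulse (10 μM, 15 minutes), fix, stain and plot median EdU by time since each cell's upturn. Unless EdU reproducibly rises at the upturn, report time to APC/C-Cdh1 inactivation.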